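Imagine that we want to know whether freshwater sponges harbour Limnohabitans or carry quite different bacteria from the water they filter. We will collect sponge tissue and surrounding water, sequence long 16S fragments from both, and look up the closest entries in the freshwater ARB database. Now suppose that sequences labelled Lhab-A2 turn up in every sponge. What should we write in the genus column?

You might be tempted to write Limnohabitans, since tribes are supposed to nest inside genera. But this tribe holds two lineages. LimD lies within Limnohabitans, and GKS16 is related to Polaromonas. Copying the label cannot tell you which you have, however exact the match. That is known for one version of this particular database, so don't assume it of every label in your sponge data.

Why would a curated group be mixed? Most likely the 16S gene varies too little between these genera, though errors of alignment could contribute. We needn't settle that, because we would act the same way in either case.

Here is a workable procedure. Take the tribe's references, add named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, and align them all afresh with your sequences, say in MAFFT. Then check a bootstrapped tree. Clones FukuN55 and PIB-25 show you LimD, while clones GKS16 and JEG.e1 show you the other lineage.

Write Limnohabitans for sequences that join LimD with solid support. For the rest, write Comamonadaceae and keep the tribe name beside it.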